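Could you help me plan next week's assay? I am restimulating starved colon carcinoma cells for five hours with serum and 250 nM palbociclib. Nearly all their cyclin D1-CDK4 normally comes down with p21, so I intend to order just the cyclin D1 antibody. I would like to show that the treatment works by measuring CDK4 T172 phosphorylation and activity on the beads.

Cyclin D1 precipitates can keep their T172 phosphorylation and activity at palbociclib doses that inhibit CDK4 inside cells. The drug should wash away, and it apparently leaves active complexes p21-free, whatever their usual composition. Order the p21 antibody too, split each lysate between the two, and compare both measurements per recovered CDK4. Expect the decrease on the p21 beads. Establish that treatment works from whole-lysate phospho-pRb divided by total pRb, and if that falls, keep your dose. This pattern rests on one line, so your paired precipitations will also test it.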